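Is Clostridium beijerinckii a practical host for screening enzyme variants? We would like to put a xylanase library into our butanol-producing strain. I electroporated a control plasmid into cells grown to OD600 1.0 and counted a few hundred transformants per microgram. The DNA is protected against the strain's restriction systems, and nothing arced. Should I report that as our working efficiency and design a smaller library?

Reporting that number now could blame the strain for a limit set by your preparation. In C. acetobutylicum, a protocol centered on early harvest can improve yield by orders of magnitude. Try collecting at OD600 0.2–0.25 from five times the volume, washing twice in cold anaerobic buffer and resuspending in 1/200 of the culture volume. Experience varies between labs, and your species may peak elsewhere, so run 0.5 and 1.0 alongside it. Match final cell concentration and recovery time, then size the library from whichever gives the most transformants per microgram.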